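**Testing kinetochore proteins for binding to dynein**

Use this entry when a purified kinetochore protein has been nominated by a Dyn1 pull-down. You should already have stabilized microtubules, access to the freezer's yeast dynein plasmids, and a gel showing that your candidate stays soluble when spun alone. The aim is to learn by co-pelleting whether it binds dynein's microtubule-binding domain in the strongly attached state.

1. **Choose Dyn1 3097–3220 grafted onto seryl-tRNA synthetase (SRS).** Join it directly between 23 outgoing and 29 returning SRS helix residues, which gives strong binding. For stalk-binding candidates, choose the 3019–3309 fusion (85:82 register) with a K3077C/A3250C disulfide. Exclude reductants, since full strength requires that bond.
2. **Verify boundaries by sequencing.** Starting four residues earlier, at 3015, gives weak 89:82 behavior and can partly conceal an interaction. Tube labels are unreliable.
3. **Express at 16 °C and purify at pH 8.0.** This pH allows more concentrated stocks.
4. **Measure affinity first.** With excess polymerized tubulin T, fit fraction bound = Bmax × T/(Kd + T). A working graft gives about 1 µM.
5. **Eliminate false positives.** Abolish tail-dependent candidate pelleting by treating microtubules with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C), then recheck. Include kinesin on SRS to detect scaffold binding.
6. **Titrate fusion against fixed candidate.** Plot recruitment against bound fusion, since occupancy varies. Validate this microscopy-derived readout for pellets.
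7. **Confirm with whole motor domain.** Compare no nucleotide with ATP plus vanadate, because the graft's state is inferred.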